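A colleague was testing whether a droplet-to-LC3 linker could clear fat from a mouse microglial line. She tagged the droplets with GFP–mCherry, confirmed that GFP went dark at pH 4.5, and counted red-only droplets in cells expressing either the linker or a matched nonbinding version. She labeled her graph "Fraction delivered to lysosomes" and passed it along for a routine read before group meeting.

The reviewer asked her to relabel it "Fraction acidified" for now. Lipid-laden lysosomes can lose acidity, allowing GFP to keep glowing after delivery. The linker could thus hide its own effect, and quenching in imposed acid does not exclude that.

He recommended adding spectrally distinct tagged LAMP1 and a neutral lipid stain, then scoring enclosure in three dimensions without requiring LysoTracker. Using one red-to-green cutoff, she should measure the positive fraction among enclosed droplets (s), free droplets (b), and all droplets (p) for each construct. The fraction in lysosomes is (p − b)/(s − b), with direct enclosure counts taking over if s nears b.

He also asked for surface LAMP1 on unpermeabilized cells, and triglyceride in cells and serum-free medium after about six hours. Increased surface staining and secretion would suggest exocytosis, meaning even corrected images understate cumulative delivery.

He noted that the evidence comes mostly from engineered cell lines and uncalibrated dyes. High s with both constructs would justify simple thresholding in her microglia.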